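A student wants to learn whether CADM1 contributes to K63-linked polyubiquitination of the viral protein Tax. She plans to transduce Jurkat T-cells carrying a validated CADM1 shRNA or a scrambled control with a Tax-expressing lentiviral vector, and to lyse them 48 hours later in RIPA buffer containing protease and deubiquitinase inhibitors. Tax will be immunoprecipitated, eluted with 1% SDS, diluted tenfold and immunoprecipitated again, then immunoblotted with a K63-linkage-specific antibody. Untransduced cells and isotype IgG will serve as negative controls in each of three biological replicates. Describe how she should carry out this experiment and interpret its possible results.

The main interpretive risk is that CADM1 knockdown could lower Tax expression, giving less ubiquitin signal simply because less Tax was recovered. A twofold drop in Tax could mimic a twofold drop in modification. However, both lines receive the same vector, so a large difference is not especially likely, and probing the final precipitate for Tax would reveal it. A second concern is that the K63 chains could belong to Tax partners such as NEMO. SDS elution and reprecipitation disrupt those noncovalent associations, so little such signal should survive.

She should transduce both lines with the same virus stock at equal multiplicity and lyse them cold at 48 hours, with fresh N-ethylmaleimide among the inhibitors. Input samples should be blotted for Tax, CADM1 and a loading control, confirming that CADM1 is present in the Tax-expressing scrambled cells and depleted by the shRNA. After precipitating Tax from equal amounts of protein, she should heat the beads in 1% SDS, dilute the eluate tenfold in SDS-free buffer and reprecipitate with fresh antibody. The final material should be blotted for K63 chains and for Tax, using a secondary reagent that avoids the IgG heavy chain. Modified Tax should form a ladder or smear above about 40 kDa, absent from the untransduced and IgG controls.

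The design can answer her question, with the K63 signal expressed relative to recovered Tax within the linear range of detection. A consistently lower ratio after knockdown would show that CADM1 contributes to K63 polyubiquitination of Tax, directly or indirectly, and rescue with shRNA-resistant CADM1 would confirm specificity. An unchanged ratio would indicate no detectable requirement at that degree of knockdown, even if total Tax fell. A higher ratio would suggest that CADM1 restrains the modification, while no smear in the scrambled control would make the experiment uninformative.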